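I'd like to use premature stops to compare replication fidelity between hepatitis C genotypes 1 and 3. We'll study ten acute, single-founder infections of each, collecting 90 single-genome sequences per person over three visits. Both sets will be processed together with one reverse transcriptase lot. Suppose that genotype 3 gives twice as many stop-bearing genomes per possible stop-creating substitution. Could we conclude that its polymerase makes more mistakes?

A batch effect from cDNA synthesis is the obvious concern, but your shared runs and enzyme lot address it. What remains is the leap from how common something is to how often it arises. In a reproducing population, one early accident can leave many representatives, and when accidents are rare, a single family can dominate a comparison.

You are relying on stops to leave no families. But they aren't invariably lethal in a patient, probably because an intact genome can provide proteins for a defective one in the same cell. One or two propagated stops among your genotype 3 infections could produce the whole excess, and you would be blaming the polymerase for a difference in survival. That result alone wouldn't establish lower fidelity.

Look at where the stops fall. With 90 genomes and ordinary error rates, the same change appearing repeatedly in one person, especially at different visits, usually marks a single mutation and should contribute one count. Matches between people count separately, although a stop found in many suggests a hotspot or artifact.

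Before merging anything, test both genotypes for excess G-to-A changes at tryptophan codons in APOBEC3 contexts. Host editing can recreate a stop even in small samples, so analyse any such sites separately and merge them only on evidence of descent. Then pool each person's visits, count the remaining distinct stops, and keep all genomes in the denominators. Compare the two event rates with an exact Poisson test, and claim a difference in mutation rate only if it survives this recount.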